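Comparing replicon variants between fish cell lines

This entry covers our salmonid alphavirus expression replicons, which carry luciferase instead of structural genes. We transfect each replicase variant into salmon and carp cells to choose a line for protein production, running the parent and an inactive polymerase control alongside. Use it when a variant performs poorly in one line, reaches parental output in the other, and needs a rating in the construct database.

Most people would repeat the transfection and, if it agrees, enter "tolerated" for the brighter line. However, copies that have mutated back to the parent can win in every repeat, concealing a defect common to both lines. Rate the variant only after these steps.

1. Save input transcript and collect RNA at every reading through the last, because takeover may be invisible early.
2. Confirm that replicon RNA clearly exceeds the inactive control, since residual input can mask what replicated.
3. Treat with DNase and run RT-PCR over the substitutions, including a no-RT tube to expose surviving plasmid.
4. Sequence the input and all luminescent samples. This is the decisive step, as luciferase cannot distinguish genomes. Calculate parental peak height divided by summed peak heights at each substituted base, because consensus calls conceal mixtures.
5. If the fraction grows, enter "reverted" and give no fitness value. Retest a fresh, verified clone, because contamination produces the same pattern.
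6. Enter "tolerated" only if the entire replicon sequence is stable and early output tracks the parent, since changes elsewhere can compensate.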